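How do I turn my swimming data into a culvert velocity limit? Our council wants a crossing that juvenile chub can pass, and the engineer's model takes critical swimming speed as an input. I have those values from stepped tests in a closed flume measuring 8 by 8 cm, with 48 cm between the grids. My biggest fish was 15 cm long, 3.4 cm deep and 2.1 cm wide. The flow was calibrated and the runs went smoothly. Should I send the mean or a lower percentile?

A lower percentile protects weaker swimmers, but remeasure first, because your whole distribution may be too low.

Your biggest chub filled almost 9% of the flume's cross-section. That passes the conventional 10% blockage rule, yet it can depress critical speed by a fifth to a quarter relative to 2%. Water probably accelerates unevenly around the body, while the fish substitutes faster beats and bursts for wider strokes, even when its tail clears the walls.

The usual multiplier, 1 + 0.4(L/T)b^1.5, uses body length L, maximum thickness T and fractional blockage b. It adds about 7% here, recovering only about a fifth of the likely gap. Choose a new section this way:

1. Estimate the largest fish's area as A = π × depth × width / 4. Yours is 5.6 cm².
2. Choose b = 0.02, since culvert design needs absolute speeds. If the pump cannot manage that, stay below 0.05.
3. Round √(A/b) up to get the square's internal side. You need 17 cm, or 11 cm for the fallback.
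4. Leave at least four body lengths, or 60 cm, between grids. A section as short as yours can itself cost a tenth or more.

If you take the compact option, validate it against a section near 2% with size-matched fish, separate calibrations, and identical increments and fatigue criteria. Another tight flume is no check, since both can read equally low. Film from overhead too. Tail amplitude flattening while frequency rises suggests confinement, as does extra scatter among fish. Repeated surging and retreating points to narrowness, and unusually persistent station holding to shortness.

This guidance rests on juvenile grass carp, and 5% is not proven safe, so do not simply scale up your chub values. Send the engineer a percentile from the new measurements.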